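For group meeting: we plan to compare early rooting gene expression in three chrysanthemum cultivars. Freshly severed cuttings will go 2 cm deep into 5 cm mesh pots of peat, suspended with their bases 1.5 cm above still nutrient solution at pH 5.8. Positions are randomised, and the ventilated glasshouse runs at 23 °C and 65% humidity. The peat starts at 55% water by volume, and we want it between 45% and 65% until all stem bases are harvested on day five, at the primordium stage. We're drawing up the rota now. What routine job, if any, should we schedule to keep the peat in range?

With a reservoir under every pot, we might assume the peat will look after itself, so let's trace how water would reach it. There is a 1.5 cm air gap, which capillarity cannot cross. The solution is still, so no bursting bubbles will splash the mesh. Roots might eventually bridge the gap, but we harvest at the primordium stage, before any emerge. For all five days, then, the peat has no liquid supply.

Could humid air above the solution protect it? That should slow drying from underneath, but moist peat will gain essentially nothing from vapour. Meanwhile, its upper surface and the leaves face ventilated air at 23 °C and 65% humidity, a vapour pressure deficit of about one kilopascal. Severed cuttings partly close their stomata, but they still lose water, and the peat evaporates regardless.

Perhaps our starting water is enough to last. A 5 cm pot holds roughly 70 ml of peat, so falling from 55% to 45% means losing only about 7 ml. Its top is around 20 square centimetres, and a modest one to two millimetres of daily evaporation would remove 2 to 4 ml. Adding the mesh sides and the cutting, we could cross our limit in a day or two, sooner in sunshine. Randomising positions won't rescue us either, because a leafier cultivar will dry its pot faster wherever it sits, and we could mistake drought responses for cultivar differences in rooting genes.

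Those rates are estimates, but we can be quite confident that unattended pots would get too dry before harvest. Let's put top watering by weight on the rota, morning and afternoon every day, including any weekend. We'll record each planted pot's starting mass and gently restore it with plain water, which replaces what evaporated without adding salts. Stopping at that mass returns each pot to about 55% and keeps us safely below the upper limit.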